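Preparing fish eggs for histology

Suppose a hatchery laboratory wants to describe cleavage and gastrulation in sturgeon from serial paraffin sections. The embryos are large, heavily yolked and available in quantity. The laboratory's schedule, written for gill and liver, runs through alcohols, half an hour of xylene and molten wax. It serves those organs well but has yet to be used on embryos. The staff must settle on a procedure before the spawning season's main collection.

A schedule that suits organs need not suit embryos, and the clearing time deserves a trial of its own. Histologists usually limit xylene exposure to avoid brittleness. Nevertheless, some material does better with much more, and yolk-rich early Xenopus embryos are, in practical experience, easier to section after an overnight bath. The benefit may or may not extend to fish.

To find out, dehydrate a single lot of fixed embryos, finishing with an hour in absolute ethanol and an hour in absolute isopropanol. Assign several to the existing half hour and several to 12–16 hours in pure xylene at room temperature. Keep everything afterwards the same, with one hour of paraffin infiltration at 65°C and sections of 8–10 μm. Conceal the treatments and record the number of intact sections for each embryo.

Poor results in both groups point to dehydration or infiltration as the next things to examine. If the long bath does worse, shorten it, and if the groups match, use the handier one. Leave gill and liver on their present schedule, and move the embryos to overnight clearing if it proves better.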